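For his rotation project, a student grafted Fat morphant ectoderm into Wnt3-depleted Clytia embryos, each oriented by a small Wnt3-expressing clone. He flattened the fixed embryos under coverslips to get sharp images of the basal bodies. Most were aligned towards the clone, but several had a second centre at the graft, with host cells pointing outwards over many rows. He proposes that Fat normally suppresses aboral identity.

Repeat the imaging without flattening, and score graft integration before looking at polarity. A poorly healed graft can become an aboral pole and turn distant cells even with Fat intact. Using actin stacks and side views, flag protrusions, rosettes and smooth borders ringed by elongated cells. Report the flagged fraction per treatment, then compare only flush, unflagged Fat and control grafts. A defect resembling core polarity knockdown should reverse aboral neighbours while sparing oral and lateral ones. Place grafts far from the Wnt3 clone, since limited evidence suggests that proximity masks this reversal.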